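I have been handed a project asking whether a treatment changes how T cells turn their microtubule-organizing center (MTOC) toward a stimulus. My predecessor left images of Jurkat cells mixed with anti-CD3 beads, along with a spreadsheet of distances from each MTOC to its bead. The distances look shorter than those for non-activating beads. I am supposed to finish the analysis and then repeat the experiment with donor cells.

Before I trust these distances, I need to know which side of the membrane each bead is on. Jurkat cells can swallow anti-CD3 beads efficiently, leaving them near the MTOC with no surface synapse. By rough geometry, ignoring the nucleus, a random point in a 10–12 µm cell falls within 2 µm of an external 4.5 µm bead about 3–5% of the time. With the bead just inside, that becomes 20–40%. My control beads cannot settle this, since they may be swallowed less.

That is reason enough to move the Jurkat work onto flat glass.

1. I will coat chambers with anti-mouse IgG at 25 µg/ml for an hour at 37°C.
2. I will keep the cells on ice with 1 µg/ml mouse anti-CD3 for 20 minutes.
3. I will give them 15 minutes in the chambers at 37°C, then add warm 4% paraformaldehyde.
4. I will stain with phalloidin and rabbit anti-tubulin, because an anti-mouse secondary would detect my stimulus.
5. I will image random fields in roughly 0.2 µm z-steps, scoring every cell and reaching at least 70 per condition.
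6. I will call an MTOC polarized only if xz and yz views place it centrally and against the glass.

Cells on a non-activating adhesive surface will set any numerical cutoff. Since spreading alone lowers the MTOC, I will also divide its height by cell height.

For the old data, I need stacks with a membrane or cortical actin marker. Otherwise, I can report only proximity, naming engulfment as a possible explanation.

Donor cells can take up beads too, so I will record the fraction enclosed or deeply wrapped, score only confirmed surface contacts and use glass if uptake is common. The Jurkat evidence is qualitative and the bias unmeasured, so if my own counts show little uptake, beads remain an option.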